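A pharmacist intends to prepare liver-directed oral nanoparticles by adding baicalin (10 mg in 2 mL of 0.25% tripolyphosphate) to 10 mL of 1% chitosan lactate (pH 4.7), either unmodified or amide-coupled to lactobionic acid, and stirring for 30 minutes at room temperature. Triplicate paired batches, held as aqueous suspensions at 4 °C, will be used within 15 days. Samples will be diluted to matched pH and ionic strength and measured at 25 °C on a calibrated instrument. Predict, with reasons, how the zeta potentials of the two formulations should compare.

Let's follow the charge, starting with chitosan's amino groups. Their pKa is around 6.3 to 6.5, so at pH 4.7 nearly all are protonated. In 100 mg of chitosan lactate we have roughly 350 to 400 µmol of them. Each one coupled to lactobionic acid becomes a neutral amide bearing a hydrated sugar. We lose a positive charge, and the sugar may also push the slipping plane outwards, with both effects lowering the zeta potential.

Next we add 5 mg of tripolyphosphate, about 14 µmol carrying roughly 40 to 70 µmol of negative charge, and about 22 µmol of baicalin with one carboxylate each. Together these can neutralise only around a quarter of the original amines at most. Both formulations receive the same amounts, so both should stay positive unless substitution is exceptionally extensive. Some chitosan will remain dissolved, but that excess also keeps the particle surfaces coated with polycation.

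Then we store the suspensions, where they could aggregate, leak drug or lose charge. To upset the comparison, storage would have to remove substantially more charge from the unmodified particles. The amide bond is stable for 15 days at 4 °C, the amines stay protonated, and even complete baicalin release involves only about 6% of the original charge. Modest aggregation would affect size much more than zeta potential, and paired batches age together, so a reversal is unlikely. Finally, we dilute to matched pH and ionic strength, which gives both samples comparable protonation and screening.

We should therefore find both formulations positive in mildly acidic diluent, with the lactobionic acid particles less positive. As a rough estimate, we might see +30 to +45 mV for unmodified particles and several to fifteen millivolts less for coupled ones, with the gap depending mainly on the degree of substitution.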